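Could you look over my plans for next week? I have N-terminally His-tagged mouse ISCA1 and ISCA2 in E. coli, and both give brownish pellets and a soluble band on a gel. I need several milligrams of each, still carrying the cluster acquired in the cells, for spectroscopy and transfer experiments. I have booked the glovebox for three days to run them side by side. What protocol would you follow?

Brown pellets like yours arise when E. coli loads the expressed carriers with clusters, but what you recover depends on each protein surviving purification. Mouse ISCA1 can precipitate anaerobically while remaining soluble and almost fully loaded in air. Start it on the bench, and keep the glovebox for ISCA2, which purifies well there.

The precipitation is unexplained, rests on one construct and may depend on buffer. Other labs have mixed results, so first take half an ISCA1 pellet through each atmosphere, working cold with identical buffers.

1. Use cells induced overnight at 20 °C. Allow for roughly eightfold less ISCA1 than ISCA2.
2. Sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Spin at 144,000 × g for 90 minutes.
3. Treat the supernatant with DNase I and 10 mM MgCl₂ for 45 minutes, then clarify.
4. Load Ni-NTA equilibrated in lysis buffer lacking DTT and PMSF. Elute with 200 mM imidazole.
5. Run a portion on Superdex 75 in 100 mM Tris-HCl pH 7.5, 100 mM NaCl and 5 mM DTT, expecting mostly dimer. Confirm that the cluster survives this and a freeze–thaw. Avoid stripping it, because apo-ISCA1 is unstable.
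6. Measure iron and sulfide, and look for bands at 320 and 420 nm.

Compare spectra before yields, because oxygen can change cluster type or binding site while leaving protein loaded. If they differ, default to anaerobic purification. If they match, take the higher cluster yield, calculated as moles of soluble monomer × occupancy / 2. Occupancy is the smaller of iron and sulfide per monomer. If only air works, check cluster type using whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures.

Finally, run all transfers anaerobically, including DTT for [4Fe–4S] acceptors.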